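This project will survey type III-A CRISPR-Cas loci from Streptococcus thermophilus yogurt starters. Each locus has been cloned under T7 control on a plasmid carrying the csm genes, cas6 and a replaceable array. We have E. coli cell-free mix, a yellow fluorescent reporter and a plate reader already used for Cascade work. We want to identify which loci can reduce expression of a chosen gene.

The primary analysis will use only reactions in which all plasmids were combined at time zero. We will not borrow the pre-expression step used for Cascade, because it can abolish Csm repression and cause us to discard active loci.

Each locus will receive several guides against early transcript sites lacking anti-tags, since late sites may miss activity. Nontargeting and template-strand guides will serve as controls. Reactions will contain 1 nM effector plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG, and will be read for 16 hours at 29°C.

The outcome will be endpoint (targeting − blank)/(nontargeting − blank), with mix alone as the blank. We will compare conditions across three independent experiments using Welch's t-test. The template-strand value should remain near one.

These timing and position defaults rest on limited evidence from another species. We will therefore consider pre-expression only after testing a working guide under both schedules with separate nontargeting controls. Loci without repression will be retried at other early sites and, if still negative, reported as unresolved.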